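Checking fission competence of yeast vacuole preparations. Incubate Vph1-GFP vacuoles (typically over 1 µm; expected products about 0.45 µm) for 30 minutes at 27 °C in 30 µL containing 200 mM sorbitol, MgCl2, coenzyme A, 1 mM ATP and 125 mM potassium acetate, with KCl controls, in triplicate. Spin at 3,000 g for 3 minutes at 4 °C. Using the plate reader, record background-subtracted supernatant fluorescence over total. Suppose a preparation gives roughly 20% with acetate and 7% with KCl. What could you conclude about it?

My first question is whether such a short spin really separates these sizes, because otherwise I could just be counting large vacuoles left in suspension. Sedimentation speed scales with diameter squared, so a 1 µm vacuole moves about five times faster than a 0.45 µm product, and a 2 µm vacuole about twenty times faster. Assuming a density excess of roughly 0.03 g/mL in cold buffer, I estimate that they travel about 1 mm, 5 mm and 20 mm, in order of increasing size, during the spin. A 30 µL sample is only a few millimetres deep. That is a useful separation, with most large vacuoles pelleting and many small ones staying up.

The KCl control also limits this worry. The same preparation, spun identically, leaves only 7% behind, including any unpelleted vacuoles and pre-existing fragments. To explain 20%, carryover would have to nearly triple specifically in acetate. At 125 mM, the two salts give very similar density, viscosity and osmolarity, so I don't expect anything close to that from the medium.

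Could acetate instead change the GFP signal through pH? Each supernatant is divided by its own total, so a general change in brightness cancels. It would take a large effect confined to the small particles to create this difference, which seems unlikely in buffered samples.

I would conclude that the preparation is fission competent, with acetate shifting about 13 percentage points more of the Vph1-GFP into slowly sedimenting vesicles, nearly three times the KCl level. That is a relative measure of membrane recovered in small vesicles, not the percentage of vacuoles that divided, and it probably understates production because some products pellet too.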